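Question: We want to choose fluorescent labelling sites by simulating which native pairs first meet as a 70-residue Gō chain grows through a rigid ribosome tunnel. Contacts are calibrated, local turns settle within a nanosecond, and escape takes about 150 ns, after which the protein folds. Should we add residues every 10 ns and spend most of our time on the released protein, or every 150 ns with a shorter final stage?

Best answer: Your first schedule leaves time for local rearrangement, but growth in a corridor also involves travel. Whatever is already there has to get out of the way. If newcomers arrive before it does, a queue forms and presses things together, however quickly each one settles locally.

For you, the travel is diffusion down the tunnel, and the escape time suggests that it is far slower than forming a turn. At 10 ns I would suspect that some native pairs will meet prematurely. You might then spend months labelling sites whose early encounter comes from your schedule. It would be no evidence that chains crowd in real ribosomes.

Adding residues too quickly can raise the native-contact fraction, Q, even when folding proper follows release. Congestion is the likely reason, although that is an inference from a single protein model. Start with 150 ns, so that transport gets time too. Escape time is only an approximate guide, so run 30 to 50 independent trajectories at both 150 and 1,500 ns and compare mean Q, with error bars, at each chain length. Given your purpose, compare the contact frequencies of your candidate pairs as well. If the 150 ns runs show an excess, lengthen the interval and repeat. Pick your sites from a setting that agrees with the tenfold slower one.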